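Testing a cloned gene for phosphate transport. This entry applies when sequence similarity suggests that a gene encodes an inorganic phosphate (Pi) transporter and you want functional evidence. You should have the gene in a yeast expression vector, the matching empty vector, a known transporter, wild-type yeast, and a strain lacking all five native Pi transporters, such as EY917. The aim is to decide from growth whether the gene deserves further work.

The usual test offers Pi as the only phosphorus source. The candidate must then supply everything the cell needs, so a weak transporter can look as dead as the empty vector. Adding 1 mM glycerol-3-phosphate (G3P) sustains basal growth and can let a small contribution show. Run both series before calling a gene inactive.

1. Use a glucose-active promoter. Prepare phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8. Exclude galactose, which would switch on any galactose-inducible PHO84 rescue plasmid.
2. Add 0, 0.1, 1 or 10 mM KH₂PO₄, balancing with KCl so that potassium stays constant.
3. Pour each level with and without 1 mM G3P. Add it filter-sterilized after cooling, because hydrolysis releases Pi.
4. Pregrow cells in selective medium with 1 mM G3P to OD₆₀₀ 1, so that inactive constructs grow too. Wash and starve of phosphorus for four hours to reduce carryover.
5. Adjust to OD₆₀₀ 0.5 and spot 5 µL of tenfold dilutions. To define background and rescue, give every plate the mutant with empty vector, the mutant with a known transporter, and wild type with empty vector.
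6. Incubate at 28°C. Read G3P plates at about three days, and allow Pi-only plates up to six for slow rescue.
7. Score against the empty-vector mutant on the same plate, since G3P feeds it too. Use the Pi levels that best separate the controls. Rescue on Pi alone is strongest. An advantage only with G3P suggests weak activity, provided it depends on Pi.
8. Confirm in liquid with 1 mM G3P and 1 mM Pi, using at least three biological replicates. Growth over about 28 hours and phosphorus per dry mass, from washed cells at OD₆₀₀ 1, should both exceed empty-vector values. These measures are indirect, so proof requires radiolabeled Pi uptake.

The benefit rests on few proteins and the dose is not optimized, so check that your own controls separate.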